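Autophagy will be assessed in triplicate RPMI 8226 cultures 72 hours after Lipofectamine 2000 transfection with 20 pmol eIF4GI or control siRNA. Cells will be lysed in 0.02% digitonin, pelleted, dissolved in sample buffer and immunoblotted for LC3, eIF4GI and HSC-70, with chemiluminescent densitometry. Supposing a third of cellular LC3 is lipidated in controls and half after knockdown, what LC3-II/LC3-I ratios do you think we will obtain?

With complete recovery and equal detection, one-third lipidation would give an LC3-II/LC3-I ratio of 0.5, and one-half would give 1.0. Those figures describe whole cells, however, and the material loaded here is a digitonin pellet. At 0.02%, digitonin permeabilises the cholesterol-rich plasma membrane while largely sparing internal membranes. Soluble LC3-I escapes into the supernatant, whereas lipid-anchored LC3-II sediments with the cells.

This loss does not cancel within a lane, because it affects mainly the denominator. If roughly a tenth of LC3-I remained, the ratios would be 5 and 10. The twofold difference between groups would survive only if both retained the same fraction and the faint bands remained quantifiable. That is doubtful, since knockdown may change cell number and size, and thus permeabilisation, while small differences in supernatant carryover would matter greatly. HSC-70 is itself largely soluble and cannot reliably correct for this.

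Many LC3 antibodies also detect LC3-II more efficiently, which would inflate the ratios further, although probably by less than the extraction does.

Both ratios should therefore be far above 0.5 and 1.0, and may be unmeasurable because LC3-I is nearly absent. Pellet LC3-II per cell should rise about 1.5-fold if total LC3 is unchanged, making it the more useful readout from this preparation. To approach the cellular ratios, intact cells should be dissolved directly in sample buffer, or equal cell equivalents of pellet and supernatant should be blotted. A parallel bafilomycin treatment would distinguish increased LC3-II formation from reduced clearance.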